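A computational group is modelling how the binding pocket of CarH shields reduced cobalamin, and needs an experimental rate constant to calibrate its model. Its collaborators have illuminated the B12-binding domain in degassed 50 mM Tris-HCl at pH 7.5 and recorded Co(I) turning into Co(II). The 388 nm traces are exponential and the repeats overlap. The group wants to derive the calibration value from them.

Parallel routes to Co(II) add their rates. Supposing one is first order in buffer B, which is in large excess,

d[Co(I)]/dt = −(k₀ + k_B[B])[Co(I)].

Thus A(t) = A∞ + ΔA·exp(−kt), with k = k₀ + k_B[B]. Every buffer concentration gives a clean exponential, so these traces cannot isolate k₀.

The distinction matters because CarH loses Co(I) faster in Tris than in phosphate, although the mechanism is unsettled. Exchange thoroughly into phosphate and measure beside Tris, matching pH, ionic strength, temperature, degassing and illumination. Calibrate against the phosphate rate, treating it as an upper limit on the protein's own.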